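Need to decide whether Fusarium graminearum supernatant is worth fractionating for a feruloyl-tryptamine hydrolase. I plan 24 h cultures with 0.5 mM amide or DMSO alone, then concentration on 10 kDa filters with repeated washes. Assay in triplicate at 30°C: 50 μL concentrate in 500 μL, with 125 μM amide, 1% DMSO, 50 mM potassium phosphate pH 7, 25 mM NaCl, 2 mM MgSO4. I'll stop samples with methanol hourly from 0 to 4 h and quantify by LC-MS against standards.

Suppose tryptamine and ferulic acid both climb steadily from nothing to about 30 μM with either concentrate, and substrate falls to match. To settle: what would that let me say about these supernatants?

LC-MS against standards reports the molecules themselves, and two products rising together with matching substrate loss is good evidence of amide cleavage. Carryover from the amide-fed culture would show at time zero and could not explain the DMSO concentrate. Adsorption or ion suppression could lower the substrate signal, but would not generate both products.

Since both concentrates behave alike and you have no enzyme-free reaction, it is fair to ask whether the amide simply falls apart. That would require 24% hydrolysis in four hours, a half-life of roughly ten hours. An unactivated amide like this should last for years at pH 7 and 30°C, and phosphate or 2 mM magnesium will not close that gap. Breakdown during methanol quenching or analysis would also affect the zero-time sample. Without a catalyst, you would see essentially unchanged substrate and no products.

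The activity's origin is less certain, because lysed hyphae can release intracellular enzymes. Extensive lysis is unlikely at 24 hours, and it would affect the claim of secretion rather than the usefulness of the material. Just make sure the supernatant is cell-free before concentrating it.

You could say that both supernatants contain feruloyl-tryptamine hydrolase activity, almost certainly enzymatic, which is retained by a 10 kDa filter and does not require added amide for its production. The rate is about 7.5 µM per hour, or 1.25 nmol/min per mL of concentrate, with no evident induction if the concentrates represent comparable amounts of culture. It is worth fractionating, and you can start from uninduced cultures, including a boiled aliquot as routine confirmation.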